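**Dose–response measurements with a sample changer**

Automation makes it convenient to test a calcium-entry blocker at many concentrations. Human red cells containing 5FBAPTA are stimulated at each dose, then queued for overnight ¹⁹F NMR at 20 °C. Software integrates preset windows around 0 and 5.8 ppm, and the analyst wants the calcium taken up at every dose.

These settings can overlook roughly a third of the chelated calcium, which appears to reside in a protein-bound complex invisible at 20 °C. Wash the cells in calcium-free saline, lyse them by freezing and thawing, and program relaxed acquisitions at 37 °C. Fit the broad peak near 7.3 ppm (P) together with the free (F) and bound (B) peaks. Uptake is the increase in total chelator concentration × (B + P)/(F + B + P). The one-third estimate is tentative, so determine P at every dose.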